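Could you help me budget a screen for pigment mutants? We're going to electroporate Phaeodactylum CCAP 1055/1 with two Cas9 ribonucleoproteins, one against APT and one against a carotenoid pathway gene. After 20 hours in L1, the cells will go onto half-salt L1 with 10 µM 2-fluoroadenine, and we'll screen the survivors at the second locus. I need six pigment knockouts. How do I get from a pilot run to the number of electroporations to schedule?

The usual approach is to scale up from a pilot on plates containing only the drug, but those plates lose nearly all the APT knockout colonies you could have had. You would schedule far too many electroporations, or abandon a workable screen.

Put 5 µg/ml adenine in with the 10 µM 2-fluoroadenine, for both the pilot and the main run. It greatly raises colony yield from freshly edited cells, even though wild-type cells barely grow at that dose.

Keep your 20-hour recovery, plate a guide-free control too, and allow about two weeks at 18 °C with 16 hours of daily light. Calculate Y, the resistant colonies per whole electroporation. Then genotype both alleles of both genes in a random set of colonies to find f, the fraction with confirmed disruption of both pigment alleles. Measure this directly, since resistance reports only on APT.

On average you will need 6 ÷ (Y × f) electroporations. Round up, add a margin for variation between runs, and pour enough adenine-supplemented plates for all of them.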